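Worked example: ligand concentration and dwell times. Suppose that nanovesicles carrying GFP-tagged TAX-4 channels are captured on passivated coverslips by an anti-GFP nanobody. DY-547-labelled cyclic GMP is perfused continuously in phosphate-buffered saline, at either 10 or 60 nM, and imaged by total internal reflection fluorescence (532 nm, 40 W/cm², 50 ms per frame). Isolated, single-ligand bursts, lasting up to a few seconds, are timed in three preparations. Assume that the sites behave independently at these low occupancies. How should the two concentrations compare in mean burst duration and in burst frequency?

Let's start with where dwell-time analysis comes from: purified, immobilised molecules with accessible sites, a steady ligand concentration and a label that outlasts binding. Do our vesicles qualify? The nanobody captures exposed GFP, so a cytoplasmic tag selects channels whose nucleotide sites also face the bath. Perfusion holds the concentration steady, and this polar ligand has little reason to collect in the membrane.

The label is less certain, because at 40 W/cm² some bursts could end by bleaching. We then measure a mean duration of 1/(k_off + k_bleach). If bleaching took roughly ten seconds, a one-second dwell would read about 9% short, so an absolute off-rate would need a bleaching measurement. But the illumination is identical at both concentrations, so even faster bleaching would shorten both means equally. Missed events shorter than a frame likewise cost both about the same fraction.

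Arrivals, meanwhile, scale with concentration times the number of empty sites, and at low occupancy nearly all sites are empty.

So we expect the same mean burst duration at 10 and 60 nM, and about six times the burst frequency at 60 nM, slightly less once occupied sites and excluded overlaps are counted.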